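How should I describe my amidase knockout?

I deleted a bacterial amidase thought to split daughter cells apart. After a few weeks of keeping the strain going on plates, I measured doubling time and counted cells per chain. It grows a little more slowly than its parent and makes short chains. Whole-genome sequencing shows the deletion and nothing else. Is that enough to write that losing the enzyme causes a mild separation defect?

Best answer: Amidase mutants can shed much of their growth and chaining defect within about five passages, with no suppressor visible by sequencing. Your numbers may therefore describe an adapted strain.

Thaw stocks frozen at isolation, or remake several independent knockouts and freeze them immediately. Passage these and the parent at least five times, or as often as your working strain if more. Compare early and late growth and chain lengths side by side. If they differ, report both with passage numbers, taking severity from the earliest. Evidence comes from one species, so let this comparison decide for yours.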